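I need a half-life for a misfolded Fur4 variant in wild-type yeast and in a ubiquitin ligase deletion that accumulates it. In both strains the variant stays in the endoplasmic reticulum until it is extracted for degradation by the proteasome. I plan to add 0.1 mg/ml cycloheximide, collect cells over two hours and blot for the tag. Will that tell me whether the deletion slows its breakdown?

A cycloheximide chase is the standard choice, and its weakness with Fur4 is that the drug can also prevent endocytosed permease from returning to the cell surface. That matters when a strain accumulates Fur4 by recycling it, since the chase can then hide the phenotype. Your variant is degraded from the endoplasmic reticulum and never enters that circuit, so your plan is appropriate.

Grow both strains to mid-log phase, add the drug, and immediately take the zero sample. Collect equal culture volumes at 15, 30, 60, 90 and 120 minutes, stopping each in cold trichloroacetic acid. Warm the extracts in sample buffer at 37 °C, because boiling can aggregate permeases. Keep the blot signals within the linear range and correct them for loading.

Express each band as a percentage of that strain's zero sample, and plot its natural logarithm against time. If the decline is linear with slope −k, the half-life is 0.693/k. A reproducibly longer half-life in independent cultures of the deletion strain means that breakdown is slower.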